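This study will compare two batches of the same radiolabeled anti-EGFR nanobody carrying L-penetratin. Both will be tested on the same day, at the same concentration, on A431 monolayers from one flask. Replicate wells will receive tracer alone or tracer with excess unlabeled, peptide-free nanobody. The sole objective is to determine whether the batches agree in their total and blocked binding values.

The ordinary assay will be used. Peptide-free nanobody partly blocks this conjugate even on nominally receptor-negative HEK293 cells, so attributing its blockable signal to EGFR would require verified receptor-free cells with and without blocker. Agreement between batches, however, does not depend on which sites hold the tracer.

For each batch, total and blocked counts will be expressed as fractions of added activity. Each measure will be compared between batches against replicate scatter, and total minus blocked will be listed as "blockable." The comparison will proceed on A431 cells alone, without correction.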